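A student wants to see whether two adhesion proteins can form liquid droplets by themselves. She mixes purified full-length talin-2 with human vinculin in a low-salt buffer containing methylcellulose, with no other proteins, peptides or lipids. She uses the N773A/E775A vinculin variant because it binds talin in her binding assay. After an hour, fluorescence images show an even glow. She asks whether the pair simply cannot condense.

**Does the even glow rule out condensation?**

No. Two contacts hold vinculin's head to its tail, and N773A/E775A weakens only one. Vinculin can pass a binding assay yet remain too closed to network autoinhibited talin-2.

**What should she change?**

She should disrupt both contacts, using full-length vinculin carrying N773A/E775A plus the tail substitutions K944Q/R945Q/K1061Q. In this low-salt, crowded buffer, that change comes before adding more methylcellulose.

**Could the isolated talin-binding domain, D1, serve instead?**

No. D1 gives no droplets, probably because it binds talin dimers without connecting them.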